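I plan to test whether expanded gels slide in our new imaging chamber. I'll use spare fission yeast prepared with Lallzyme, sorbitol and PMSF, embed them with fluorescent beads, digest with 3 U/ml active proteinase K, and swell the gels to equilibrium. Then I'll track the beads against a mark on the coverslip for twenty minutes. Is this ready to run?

You have an inhibitor upstream of a barely sufficient digestion, a combination that can remove help quietly supplied by an impure reagent. Lallzyme's stray protease seems to assist in homogenizing yeast, so your cells may well come out undersized or uneven. Someone measuring those cells would leave it active, and preserve any fluorescent protein by avoiding detergent before wall digestion and putting 0.05% glutathione in the gel.

Your answer, though, comes entirely from beads and a mark on glass. If the gel slides, the beads travel with it, whether the neighbouring yeast have expanded twofold or fivefold. Incomplete homogenization cannot hide that movement, so use the spare cells, PMSF and all, and run the test as planned.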